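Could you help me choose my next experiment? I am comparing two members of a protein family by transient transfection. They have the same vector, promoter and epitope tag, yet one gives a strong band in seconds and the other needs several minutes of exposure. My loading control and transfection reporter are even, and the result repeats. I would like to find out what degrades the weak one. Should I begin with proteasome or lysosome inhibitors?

Bands like yours arise from transcripts that are partly vector and partly insert. The vector supplies the 5′ untranslated region, which may interact with each coding sequence to affect translation or mRNA survival. One backbone can thus suppress a protein while barely hindering its relative. Every repeat reproduces that effect, and your controls still look fine. How often this happens is unknown, so test your pair before ordering either inhibitor.

1. Find a second vector that differs between the promoter and start codon.
2. Transfer both inserts, retaining their tags and Kozak sequences.
3. Transfect the four constructs in parallel, using at least two DNA preparations of each, and blot lysate dilutions to find quantifiable bands.
4. Correct for loading, divide the weak protein's signal by the strong one's within each vector, and compare those ratios across experiments.

A changed ratio shows vector dependence, and a ratio near one may leave you no deficit to explain. If the gap holds, go on to measure mRNA and degradation.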